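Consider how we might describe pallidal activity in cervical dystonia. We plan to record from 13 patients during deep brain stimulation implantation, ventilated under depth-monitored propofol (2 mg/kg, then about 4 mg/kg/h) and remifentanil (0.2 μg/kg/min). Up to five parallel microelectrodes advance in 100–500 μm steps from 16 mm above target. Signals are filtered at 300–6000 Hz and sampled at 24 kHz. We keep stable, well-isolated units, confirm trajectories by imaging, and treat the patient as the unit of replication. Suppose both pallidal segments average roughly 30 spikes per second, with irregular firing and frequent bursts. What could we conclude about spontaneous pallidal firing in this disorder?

Let's start with what these neurons are exposed to. Every patient has dystonia, but every patient also has propofol and remifentanil on board. Propofol strengthens GABA-A inhibition, and the pallidum receives dense GABAergic input. It also reduces the cortical and subthalamic drive that helps sustain pallidal firing, while remifentanil can act on local opioid receptors. We would expect slower firing, with pauses and bursts as the cortex slips into slow oscillations. That is also the pattern we would be tempted to attribute to dystonia.

Could the effect be large enough to matter? We would call 30 spikes per second low against roughly 60–80 in the internal segment of awake primates, or somewhat more in awake parkinsonian patients. Those references differ from ours in consciousness as well as in species or diagnosis. The drugs would need to roughly halve firing to explain the gap, which is plausible at doses that keep someone unconscious. The induction bolus will have worn off, but the infusion continues. Depth monitoring makes the state more consistent across our 13 patients without removing their shared bias.

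We might hope that the drug effect cancels when we compare the two segments within each patient. However, that requires them to respond equally, and they differ in their inputs, receptors and intrinsic activity. The external segment also inhibits the internal one, so suppressing the first partly releases the second. Different awake rates could therefore converge under anaesthesia. Good isolation and imaging tell us which cells we recorded, but cannot recover how they fired awake.

We can conclude that both segments fire at about 30 spikes per second, irregularly and in bursts, in cervical dystonia under this anaesthetic regimen. We cannot attribute the rate, the bursting or the similarity between segments to the disorder, and awake rates are probably higher. To describe spontaneous activity, we need recordings under local anaesthesia, ideally including some patients recorded in both states. A comparison group under identical anaesthesia would help test disease specificity.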